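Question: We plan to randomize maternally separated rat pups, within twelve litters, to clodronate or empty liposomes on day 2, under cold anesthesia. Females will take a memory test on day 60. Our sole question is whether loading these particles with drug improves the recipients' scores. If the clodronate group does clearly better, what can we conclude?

Best answer: Your control is something the target cells respond to, which can mislead when it stands in for an untreated animal. Empty liposomes can alter newborn microglia, so a deficit blamed on separation might require separation plus the injection. Clodronate could then prevent harm that the experiment helped cause.

That error needs a claim about separation alone, however, and you are asking only about loaded versus unloaded particles. Both groups get the lipid, the needle and the cold. Whatever those contribute, the drug is what differs.

Keep your two groups, account for litter, and report the difference with its confidence interval. You can conclude that clodronate improved memory in separated females relative to empty liposomes.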